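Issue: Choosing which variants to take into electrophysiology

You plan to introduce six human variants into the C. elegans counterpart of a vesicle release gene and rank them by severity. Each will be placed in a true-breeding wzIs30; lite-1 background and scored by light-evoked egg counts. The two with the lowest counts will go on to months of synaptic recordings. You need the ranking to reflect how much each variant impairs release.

Likely difficulty: Some wzIs30 homozygotes form abnormal HSNs, whereas heterozygotes appear normal, on the evidence of bench impressions alone. If a variant aggravates that damage, it could rank as a severe release defect even though every line shares the transgene.

Action: For each variant and the control, build one strain homozygous for wzIs30 and one without it, both homozygous for lite-1 and the relevant allele. Cross transgenic males to nontransgenic hermaphrodites for every replicate. Count eggs from the marked daughters, and choose the two variants for recording from that ranking.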